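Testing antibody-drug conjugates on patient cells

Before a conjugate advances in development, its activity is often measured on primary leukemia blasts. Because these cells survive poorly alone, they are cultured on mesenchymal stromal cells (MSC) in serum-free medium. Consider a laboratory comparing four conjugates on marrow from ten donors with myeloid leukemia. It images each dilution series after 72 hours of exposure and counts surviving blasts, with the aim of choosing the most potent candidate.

The customary practice is to resuspend thawed blasts in fresh medium, but doing so can cause a healthy feeder layer to detach. Stroma and blasts then gather into aggregates that image analysis cannot resolve, and apparent differences in potency may merely reflect damaged wells. Wells without blasts remain intact and give no warning.

The remedy is to use MSC-conditioned medium as the routine carrier. Grow additional MSC to about 70% confluence, wash with PBS, and keep them in serum-free assay medium for the three days before thawing. Clear this medium by centrifugation and promptly take up the blasts in it without dilution. The assay wells, seeded a day earlier, keep their medium and receive half as much again as suspension, for example 2 µL onto 4 µL. Treatment begins after 24 hours.

Detachment becomes less frequent but still occurs, so examine wells before treatment and at readout, and repeat badly affected plates. The evidence is sparse and may not extend to conjugates. Verify with several donors that both media give similar potencies whenever the layers remain whole.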